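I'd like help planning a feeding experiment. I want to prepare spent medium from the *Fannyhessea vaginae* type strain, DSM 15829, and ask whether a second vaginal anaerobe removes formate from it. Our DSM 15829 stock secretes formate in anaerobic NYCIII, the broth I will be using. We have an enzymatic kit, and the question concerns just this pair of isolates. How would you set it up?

Split one batch of spent medium into portions with and without the recipient, because the difference between them is your measure of consumption.

The donor needs reconsidering when it has been picked on type status alone. *Gardnerella vaginalis* ATCC 14018, for example, would supply no detectable formate for a recipient to take up. Your exact stock makes formate in your exact broth, so that concern does not apply and there is no need to screen other donors.

Grow DSM 15829 anaerobically at 37°C for 48 h, pellet the cells, adjust the supernatant to a pH that suits the recipient, and filter-sterilize it. Let it equilibrate in the chamber. Inoculate three portions and leave three sterile, sampling all of them immediately and again after incubation. Read OD600 and assay formate against standards, with fresh NYCIII as the background. A greater fall in the inoculated portions than in the sterile ones shows net consumption.

Go ahead and prepare the batch from DSM 15829.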